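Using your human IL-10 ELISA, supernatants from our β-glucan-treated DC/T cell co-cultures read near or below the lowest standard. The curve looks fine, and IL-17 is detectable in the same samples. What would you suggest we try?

Most likely there is very little IL-10 in the supernatant when you harvest. DC-derived IL-10 peaks in the first day or two and is then consumed, while Th17 cells often need restimulation to release measurable amounts.

For DC output, collect at 24 hours. For T cell output, wash and replate at 1 million cells/mL, restimulate with anti-CD3/CD28, and collect at 24 and 48 hours. Add a day 5 sample, as Th17 IL-10 can come late. Use the lowest sample dilution the protocol allows.

To rule out interference first, spike a mid-range amount of standard into leftover supernatant and into diluent. Recovery of 80 to 120% points to the cultures. If it is lower, test a dilution series and prepare the standards in your culture medium. Supernatant from PBMCs given 100 ng/mL LPS for 24 hours will confirm detection of native IL-10.

If those controls pass and restimulation gives little, your conditions may favour IL-10-poor Th17 cells. Check that your glucan is particulate, like curdlan, since soluble forms activate dectin-1 poorly. Then try stimulating the DCs for 48 hours and washing before adding T cells, since DCs take many hours to activate the TGF-β that favours IL-10-producing Th17 cells. You could also neutralise IL-1β, which suppresses T cell IL-10.

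For levels that remain low, use a high-sensitivity assay or ELISpot, and report your current readings as below the quantification limit.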